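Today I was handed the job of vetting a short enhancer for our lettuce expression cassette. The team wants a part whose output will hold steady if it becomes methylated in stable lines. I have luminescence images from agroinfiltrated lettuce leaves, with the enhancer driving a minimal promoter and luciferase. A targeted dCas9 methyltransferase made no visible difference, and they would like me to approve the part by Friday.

I can't approve it until I know that those patches differed in methylation. If lettuce methylates incoming T-DNA, we may have compared two methylated reporters. The hint that this happens comes from N. benthamiana and is slim, so I need to check it here.

The missing experiment is to push the other way with dCas9-TET1. I'll try a central guide and one at each boundary, individually, since demethylation may stay close to the binding site. Each leaf needs targeting and scrambled guides with both working and dead TET1. I'll also run dCas9 alone for binding effects, plus the minimal promoter and a methylation-independent part as negative controls.

My statistic is the targeting/scrambled ratio with working enzyme divided by that with dead enzyme, logged and tested against zero across plants. A drop means the enhancer relies on methylation, and a rise means methylation is already holding it back.

I'll bisulfite sequence the recovered reporter too. A low baseline sends me back to the methyltransferase. A saturated one sends methylation addition to S. cerevisiae, which has no native marks, though a yeast negative couldn't clear the part. I'll call it insensitive in this assay only if methylation moves and the light doesn't.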